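A cutoff designed around ordinary examples makes its mistakes among the extraordinary ones. In metabolite mass spectrometry, software infers a compound's mass from several related ions. On some instruments, the default intensity filter keeps the main ion but deletes its faint companions. Detection looks healthy, yet mass assignment fails, because real evidence was removed before anything examined it.

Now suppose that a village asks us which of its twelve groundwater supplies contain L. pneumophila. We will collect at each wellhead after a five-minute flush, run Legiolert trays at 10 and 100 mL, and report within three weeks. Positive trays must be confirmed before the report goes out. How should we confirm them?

We are choosing a filter too, and if it demands typical behaviour, exceptions will drop out unnoticed. Tradition offers cysteine dependence and latex agglutination. Ordinary isolates would pass like the strong ions, atypical ones would go the way of the faint companions, and we might clear a contaminated supply.

Some L. pneumophila, for reasons still unexplained, grow sparsely without cysteine even after subculture, and those same isolates fail serogroup 1 and 2–14 latex. With typical colonies, call that pattern presumptive L. pneumophila. Let mip qPCR on well fluid decide, or duplicate MALDI-MS with a score above 2.00. Before dismissing any sample, test its other positive wells at both volumes.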